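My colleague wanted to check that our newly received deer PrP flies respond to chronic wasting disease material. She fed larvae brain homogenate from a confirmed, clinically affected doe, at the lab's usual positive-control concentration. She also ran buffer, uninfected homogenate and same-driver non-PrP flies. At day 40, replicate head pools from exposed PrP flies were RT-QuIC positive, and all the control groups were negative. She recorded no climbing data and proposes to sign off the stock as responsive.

Her conclusion is sound. Head RT-QuIC becomes misleading when larvae have eaten blood or a blood fraction, because those flies can lose climbing ability and die early without detectable seeding. Her larvae ate brain at an ordinary positive-control dose. Infected brain does produce seeding in PrP flies, so she chose a suitable readout, and the review can follow the usual steps.

1. Check the records to confirm that infected and uninfected homogenates were prepared and stored alike, that emerging adults went onto clean food, and that all heads were collected at the same age.
2. Inspect the plate controls. The known positive seed should have amplified, and unseeded wells should have stayed below threshold throughout the scoring period.
3. Confirm that she used the laboratory's established fluorescence threshold, time limit and replicate rule, and applied them equally to every group.
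4. Make sure that the head pools came from separate vials. Several wells from one homogenate show only that the plate assay is repeatable.
5. Read the fly controls. Negative PrP flies given buffer or uninfected brain argue against spontaneous seeding. Negative non-PrP flies given infected brain argue against leftover inoculum as the source of the signal.
6. If the records are in order, sign off the stock as developing seeding activity after exposure to infected brain. Enter the homogenate batch, dilution and harvest age so that later checks can be compared with this one.

She does not need to repeat the work with climbing or survival measurements. Those can reveal brain doses too dilute to give detectable seeding, but her dose already gave a clear positive, which answers the question she asked.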